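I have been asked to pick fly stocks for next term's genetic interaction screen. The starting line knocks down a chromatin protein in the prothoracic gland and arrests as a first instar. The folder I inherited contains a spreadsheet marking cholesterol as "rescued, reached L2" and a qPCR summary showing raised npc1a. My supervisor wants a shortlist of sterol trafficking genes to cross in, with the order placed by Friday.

The shortlist is only useful if trafficking is really at fault, and this folder cannot tell me that. A gland short of several enzymes can still turn surplus cholesterol into enough hormone for a single molt. It can also raise npc1a. I could spend a term crossing the wrong genes.

Before ordering, I need the furthest stage these animals reach. I will put knockdowns and controls on vehicle, cholesterol, 7-dehydrocholesterol, any obtainable late intermediates, and ecdysone, with npc1a RNAi as my example of a real supply defect. On day 5 at 25°C, I will divide each precursor's gain in L3 fraction over vehicle by ecdysone's gain, provided ecdysone works well.

If cholesterol scores near one and those larvae complete development, I will order trafficking stocks. If rescue leaps between two neighboring compounds, I will build the screen around that conversion. If it grows little by little, shared transcriptional regulators are better candidates. Dose or stability could mimic that slope, so I would want ring gland enzyme transcripts to agree. I will ask to postpone Friday's order.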